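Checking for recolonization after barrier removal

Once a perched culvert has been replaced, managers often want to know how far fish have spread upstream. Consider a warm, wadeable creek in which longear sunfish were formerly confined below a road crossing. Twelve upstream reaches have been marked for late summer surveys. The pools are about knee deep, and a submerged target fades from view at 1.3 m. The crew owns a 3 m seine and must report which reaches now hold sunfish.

Survey these reaches by snorkeling. Slight haze makes the net look safer, but seine detection also falls as clarity declines, and added depth, up to about 0.4 m, helps only the snorkeler. For open-water minnows and bass, expect snorkeling often to double or triple a small seine's detections, and to remain ahead near 1 m visibility. Move upstream through 100 to 200 m at about 2 m per minute, on at least two dates. Extending this advice to sunfish is an extrapolation, so check several reaches by snorkeling first and then seining.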